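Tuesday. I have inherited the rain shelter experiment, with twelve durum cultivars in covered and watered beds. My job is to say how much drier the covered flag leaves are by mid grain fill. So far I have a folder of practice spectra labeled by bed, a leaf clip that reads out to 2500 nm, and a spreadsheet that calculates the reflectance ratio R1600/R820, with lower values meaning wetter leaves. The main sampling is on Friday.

Those labels don't tell me which surface faced the probe. The surfaces look alike, but the lower should return less at 1600 nm and more at 820 nm. Both changes push my ratio toward "wet", possibly as much as watering does.

Could that be real water? Flipping a leaf adds none, and the strong absorptions at 1400 and 1900 nm point to the upper surface anyway. I suspect structure or composition.

On Friday, then, I'll record both surfaces of every sampled leaf and plot the mean lower-minus-upper spectrum. I'll test the ratio for surface, shelter and their interaction, keeping scans paired within leaves and leaves grouped within beds. I need the interaction because drought may change the gap.

My preferred answer will be equivalent water thickness from fitting the PROSPECT model, provided it separates treatments while agreeing across surfaces, as I expect. The spreadsheet gets upper scans only.

That expectation has thin support, so I'll also measure area and fresh mass on a subset, dry them, and calculate water lost per area.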